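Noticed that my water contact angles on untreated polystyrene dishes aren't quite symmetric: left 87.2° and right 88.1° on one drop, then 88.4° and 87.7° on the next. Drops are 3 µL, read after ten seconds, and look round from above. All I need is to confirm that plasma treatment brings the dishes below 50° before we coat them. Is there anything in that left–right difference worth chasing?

No, there's nothing to chase. Differences under 1° are within normal baseline and fitting scatter, and the higher side swaps between drops, so there's no sign of a consistent tilt. About 88° is just what you'd expect for untreated polystyrene.

Average the two sides and carry on with the same 3 µL drops and ten-second reading. Three to five spots from centre to edge, on a couple of dishes per batch, is plenty to confirm you're below 50°. Use spare dishes so the test drops don't mark the ones you'll coat.

Treated polystyrene regains some hydrophobicity over hours to days, so measure at the same delay after plasma as you'll use for coating, ideally doing both promptly.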